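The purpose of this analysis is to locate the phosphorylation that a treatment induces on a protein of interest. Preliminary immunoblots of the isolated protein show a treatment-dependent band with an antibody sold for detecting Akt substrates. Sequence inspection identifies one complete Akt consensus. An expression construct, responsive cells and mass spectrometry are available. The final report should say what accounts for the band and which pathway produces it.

**1. Site inventory.** We will compare treated and untreated protein by mass spectrometry and list all responsive sites. Regions without coverage will be recorded as unknown.

**2. Candidates and expected outcome.** Any responsive site with basic residues shortly upstream will qualify. This is the central design decision. Akt-substrate antibodies nominally need arginines at −5 and −3, but their recognition extends to PKA-type sites with arginines at −3 and −2. Selecting only the complete consensus would risk undercounting sites and overpredicting the effect of its mutation.

If several sites qualify, we expect single mutants to remain positive, possibly more faintly, and loss of induction to require combined substitutions. We will make no numerical forecast from motif quality. If only one recognizable site is phosphorylated, its mutation may remove the band.

**3. Quantification.** Wild type, all single mutants and combined mutants will be blotted side by side in both conditions, within the linear detection range. Each lane's phospho-signal will be divided by its total recovered protein to give R.

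Retained fraction = (treated mutant R − untreated mutant R) / (treated wild-type R − untreated wild-type R)

**4. Stopping rule.** Substitutions will be accumulated until induction is indistinguishable from background. The resulting protein must pass a functional assay. We will attribute the band to the set collectively, and restore residues individually wherever a claim concerns detection of one member.

**5. Endogenous confirmation.** Each site will be examined on endogenous protein with a site-specific antibody shown to lose reactivity on the corresponding mutant. Persistence of the motif band will never be taken to mean that the substituted residue was unphosphorylated.

**6. Kinase assignment.** Pathway agonists, inhibitors or knockouts will be tested separately, with known substrates verifying each intervention. Even a complete Akt consensus can be phosphorylated by PKA.

**Limitations.** Our expectation draws on sparse, qualitative evidence from overexpressed protein. Individual contributions, and the behaviour of our particular antibody, must be established by the measurements above.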